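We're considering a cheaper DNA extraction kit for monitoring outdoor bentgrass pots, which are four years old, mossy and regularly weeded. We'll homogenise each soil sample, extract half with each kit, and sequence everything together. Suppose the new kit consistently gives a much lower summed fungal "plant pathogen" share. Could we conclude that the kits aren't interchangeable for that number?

**Best answer:** That number bundles many organisms under one heading, so it misleads when taken to mean just some of them. A probable moss parasite can drive an apparent change in pressure on grass, even with weeding and no trace of it in unplanted pots. Claims about the grass therefore need host checks and a refit without the leading taxa.

Your reads may well include such a fungus. But both kits receive the same soil, and your question concerns the number itself. Whichever plant hosts the fungi, disagreement between halves is disagreement between methods. So yes, you could. Analyse the paired differences, report their mean and confidence interval, and keep to one kit throughout the series.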